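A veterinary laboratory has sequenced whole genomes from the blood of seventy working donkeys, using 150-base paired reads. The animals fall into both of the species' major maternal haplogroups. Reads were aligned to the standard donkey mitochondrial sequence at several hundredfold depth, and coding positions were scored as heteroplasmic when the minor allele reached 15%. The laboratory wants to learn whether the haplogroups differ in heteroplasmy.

Suppose a site has M mitochondrial reads, of which a fraction r survives alignment, plus N aligned nuclear-copy reads bearing another allele. That allele's share is N/(N + rM). Local divergence from the reference lowers r, potentially pushing the share past 15%. Deeper sequencing scales M and N together, and stricter mapping cannot restore lost reads. This mechanism is plausible but untested. Expect the distant haplogroup to score higher, and raise r by assigning haplogroups from a coding-region tree and remapping each donkey to its own haplogroup's reference before counting. Swap references to check.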